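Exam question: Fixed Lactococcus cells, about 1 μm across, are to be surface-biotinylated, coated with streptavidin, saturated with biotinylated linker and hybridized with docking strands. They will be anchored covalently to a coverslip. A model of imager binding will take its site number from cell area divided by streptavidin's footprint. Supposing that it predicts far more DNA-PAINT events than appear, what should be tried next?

Model answer: Cell movement might be blamed for lost events, but these cells are anchored. The weak input is a number obtained from how many molecules would fit. Geometry sets a limit without showing that the positions are filled or approachable, so it tends to exaggerate what can react. Here it would inflate predicted binding, and tempt us to blame the imager's kinetics.

Streptavidin beads of this size, built up in the same order, can have only hundreds of usable sites. That is a thousandfold below nominal capacity, and below even cautious packing estimates. Crowding may be responsible but is untested, and whether cells behave similarly needs measuring.

The next step is to replace the estimate with a count. Image entire cells with HILO illumination and an astigmatic lens, beginning at 500 pM imager for 30 minutes. Merge consecutive localizations into events, and require far fewer on cells bearing noncomplementary strands. Simulate cells with various site numbers and invert the result to obtain sites from events. The count should hold at a second imager concentration. Enter it in the model with the on-rate assumed in the simulation.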